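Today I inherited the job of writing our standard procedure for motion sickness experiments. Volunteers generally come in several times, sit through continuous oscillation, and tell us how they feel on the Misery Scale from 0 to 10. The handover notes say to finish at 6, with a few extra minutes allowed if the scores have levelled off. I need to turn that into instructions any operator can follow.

I am deleting the extra minutes, because level scores can break suddenly into vomiting. Even a prompt finish at 6 leaves no reliable time to react. Across repeated visits, perhaps a quarter of people will retch or vomit.

I will make each investigator choose beforehand: stop on reaching 5 or more (4 if especially cautious), or keep 6 and state in the consent form that vomiting is expected in some people, with cleanup ready. The evidence is sparse and the earlier stops are untested, so operators must also count episodes after motion ceases.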